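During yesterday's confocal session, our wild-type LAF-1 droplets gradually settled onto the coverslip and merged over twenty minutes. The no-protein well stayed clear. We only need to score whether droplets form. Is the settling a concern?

No, the settling is expected. LAF-1 droplets are denser than the surrounding buffer, so they sink, and merging is what liquid droplets do when they touch. Together with the clear no-protein well, that is a convincing positive, and you can carry on with the same setup.

A few habits will keep the scoring consistent:

- Image every well at about the same time after mixing. Your twenty minutes is a sensible choice, and you can stagger the additions if you have many samples.
- Focus just above the coverslip and take three to five fields with the same settings. Settling helps you here because it collects sparse droplets in one plane.
- Keep salt, protein concentration and temperature matched across comparisons, and cover the wells, since evaporation can shift a borderline sample.
- Include wild type and the no-protein well in each session, and look again at about an hour before calling a sample negative, because small droplets settle slowly.

You would only need to change anything if droplets spread into a film that is hard to score, in which case PEG-passivated or Pluronic F-127-treated glass will keep them rounder. For a doubtful well, raise the NaCl to about 500 mM. LAF-1 droplets should dissolve, whereas dirt and most aggregates will remain.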